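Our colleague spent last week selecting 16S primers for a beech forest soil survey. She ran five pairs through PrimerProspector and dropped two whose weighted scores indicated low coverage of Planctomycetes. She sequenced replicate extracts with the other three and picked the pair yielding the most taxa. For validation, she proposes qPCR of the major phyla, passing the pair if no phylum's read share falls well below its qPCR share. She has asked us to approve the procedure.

The qPCR is a good idea, but both the screen and the pass rule look only for losses. Reads are shared out by relative amplification, so a supposedly ill-covered phylum can come out in excess if it amplifies better than its neighbours do on average. Her rule could pass a severalfold inflation of a minor phylum, because the compensating losses would be spread thinly.

She should reinstate the two rejected pairs and sequence the same extracts with them under survey conditions. Her qPCR should use those extracts and include Planctomycetes and total bacteria, with plasmid curves and efficiency and melting checks. For every pair and phylum, she should calculate log₂(read share / qPCR share), where qPCR share is group copies over total copies. Positive and negative values both count when they exceed replicate variation.

She should also tabulate ordinary mismatch counts alongside the weighted scores. These may predict her reads better, though the support is modest and her own data should decide.

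The final choice should weigh these ratios, rank agreement, richness at equal depth, repeatability and organelle reads. A mock community can arbitrate important conflicts, since qPCR has biases of its own.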